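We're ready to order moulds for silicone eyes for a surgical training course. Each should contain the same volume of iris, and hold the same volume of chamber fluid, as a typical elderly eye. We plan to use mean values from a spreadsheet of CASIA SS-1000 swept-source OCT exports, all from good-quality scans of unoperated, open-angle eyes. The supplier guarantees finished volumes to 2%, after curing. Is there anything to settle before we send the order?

Most people would ask about silicone shrinkage, but your guarantee already applies to the cured parts. I'd look further upstream, where a computer's tracing has been accepted as the object's real extent. Such tracings tend to stop early wherever the object is dim or resembles its neighbour, and anything built from them inherits the omission.

For the iris, that means the root, probably darkened by overlying pigment, and the pupil margin, which runs into the lens. Your supplier would faithfully make an iris with too little material, by several times the manufacturing tolerance.

Change the iris specification before ordering. Good scans still give automatic iris volumes about 3-3.5 µL too small, some 7-10%, whereas the chamber is only about 1% too large. If you can retrieve the images, have every outline extended to the ciliary body junction, pupil margin and posterior pigment border, then independently checked and recomputed. If you have only the spreadsheet, add 3-3.5 µL to the mean iris volume and take 1% off the chamber. Mark both as estimates on the drawing.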